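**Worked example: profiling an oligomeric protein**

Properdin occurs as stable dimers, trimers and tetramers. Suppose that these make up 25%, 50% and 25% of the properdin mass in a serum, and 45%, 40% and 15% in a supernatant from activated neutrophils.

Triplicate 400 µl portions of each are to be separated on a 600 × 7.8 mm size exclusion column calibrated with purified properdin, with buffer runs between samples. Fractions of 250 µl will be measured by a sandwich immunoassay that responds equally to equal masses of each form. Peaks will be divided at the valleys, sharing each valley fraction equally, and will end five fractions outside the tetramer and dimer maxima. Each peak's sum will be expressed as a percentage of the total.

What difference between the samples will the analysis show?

The obvious expectation is a shift towards dimers in the neutrophil supernatant. Tetramers elute first, then trimers, then dimers, and because the assay responds equally to each by mass, the peak sums should track their proportions. Expressing them as percentages removes any difference in total properdin concentration.

Poor separation could undo this, since cutting at a valley assigns the tail of one peak to its neighbour. However, the column holds about 29 ml, so the load is only 1.4% of its volume and each fraction is under 1%. The oligomers are stable and will not redistribute during the run. Moderate overlap might move a few percentage points between neighbours, but the peaks would have to merge almost completely to conceal a twenty-point difference, and both samples are divided by the same rule.

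The expectation holds. Serum will give dimer, trimer and tetramer shares near 25:50:25, and the supernatant near 45:40:15. The supernatant will thus show about twenty percentage points more dimer, and about ten points less of each larger form.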